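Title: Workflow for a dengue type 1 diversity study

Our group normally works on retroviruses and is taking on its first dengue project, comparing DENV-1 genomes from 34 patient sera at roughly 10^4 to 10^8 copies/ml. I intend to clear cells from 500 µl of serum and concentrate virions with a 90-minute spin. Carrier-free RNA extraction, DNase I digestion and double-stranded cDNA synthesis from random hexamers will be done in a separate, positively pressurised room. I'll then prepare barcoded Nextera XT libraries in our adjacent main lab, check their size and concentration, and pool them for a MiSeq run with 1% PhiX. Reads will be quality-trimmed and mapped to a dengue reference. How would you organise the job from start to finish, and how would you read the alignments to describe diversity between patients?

Reads that map to DENV-1 should represent each patient's virus. Process sera in batches of similar titre with extraction blanks, move only from the clean room to the main lab, and use unique dual indexes. Give low-titre samples more reads, as some will yield partial genomes. Trim, map, remove duplicates and remap to each sample's consensus, masking positions below about 10-fold coverage. Then align the consensuses and report pairwise distances, diversity by gene, amino acid changes and a phylogeny with genotype references.

Random hexamers copy any RNA, and Nextera tags stray DNA too, so your laboratory's retroviral material could appear in the libraries. To distort the comparison, however, it would have to map to dengue. Retroviruses and PhiX are far too different, and a lab new to dengue should have no stocks or old amplicons of it. Such contamination would only cost you some reads.

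The straightforward reading holds, and you can treat well-covered consensus differences as diversity between your patients' viruses.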